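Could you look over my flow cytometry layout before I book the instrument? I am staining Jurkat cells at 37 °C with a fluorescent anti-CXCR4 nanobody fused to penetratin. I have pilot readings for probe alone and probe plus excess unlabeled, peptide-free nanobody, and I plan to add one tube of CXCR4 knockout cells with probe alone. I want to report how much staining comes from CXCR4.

Add a fourth condition: knockout cells with probe plus competitor. Even peptide-free nanobody can suppress a penetratin probe's receptor-independent staining, so the signal lost on your Jurkat cells may overstate CXCR4 binding and is no safe minimum.

Stain all four conditions identically, in replicate. Using mean fluorescence on a linear scale, calculate (Jurkat alone − Jurkat competed) − (knockout alone − knockout competed).

This adjustment rests on limited radiotracer evidence and is unvalidated, so check that both competed samples read alike. If competition leaves the knockout unchanged, your original pair is enough.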